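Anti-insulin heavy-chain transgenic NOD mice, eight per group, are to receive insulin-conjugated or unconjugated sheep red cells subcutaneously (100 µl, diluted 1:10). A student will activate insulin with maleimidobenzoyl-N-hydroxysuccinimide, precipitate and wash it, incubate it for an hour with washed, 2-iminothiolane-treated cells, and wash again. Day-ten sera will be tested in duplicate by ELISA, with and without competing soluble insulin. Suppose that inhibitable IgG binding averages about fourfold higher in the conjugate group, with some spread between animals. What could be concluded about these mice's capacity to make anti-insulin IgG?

Both groups receive sheep red cells, so carrier responses and nonspecific stimulation are largely shared. The conjugate also carries linker and modified cell proteins, and antibodies against these would not cancel between groups. However, they should neither bind plain insulin appreciably nor be displaced by it, so the competition step excludes them from the signal.

Poor coupling could produce a weak or uneven response, and would be a serious concern after a negative result. Here, enough insulin evidently reached the immune system to raise specific binding fourfold. Low loading would understate the animals' capacity, and could not create the increase. Some spread between animals is ordinary and need not indicate faulty conjugation.

Spontaneous insulin autoantibodies are another possibility in NOD mice, but the controls share that background, and it is unlikely to explain a fourfold difference distributed across the group.

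The result supports the conclusion that these mice can produce insulin-specific IgG when insulin is presented on a foreign carrier that supplies T-cell help. Any tolerance is therefore not an absolute block. The fourfold figure describes ELISA binding under these conditions, and does not establish maximal capacity, responsiveness to insulin alone, or whether the IgG uses transgenic or endogenous heavy chains.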